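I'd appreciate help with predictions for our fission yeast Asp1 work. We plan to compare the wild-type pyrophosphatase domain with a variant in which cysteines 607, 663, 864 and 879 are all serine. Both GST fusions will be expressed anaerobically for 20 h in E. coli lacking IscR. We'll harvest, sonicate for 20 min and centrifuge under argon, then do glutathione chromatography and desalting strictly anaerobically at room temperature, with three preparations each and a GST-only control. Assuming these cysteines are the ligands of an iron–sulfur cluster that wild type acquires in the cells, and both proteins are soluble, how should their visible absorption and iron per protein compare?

Let's ask what differs between our two proteins besides their ability to hold a cluster. They share the host, tag and purification, and deleting IscR raises cluster assembly capacity for both. Handling losses would not cancel, though, because only wild type has a cluster to lose. Could it end up looking like the variant?

We would need to lose nearly all of its cluster for that to happen. Oxygen is the main threat, and we exclude it from expression through desalting. Twenty minutes of sonication could heat the lysate, so we should pulse and cool it, and glutathione might remove some labile cluster during elution. These could lower occupancy, but nearly complete stripping is unlikely in a prompt anaerobic preparation. Even a quarter-loaded [2Fe–2S] protein at 50 μM would give a rough absorbance of 0.1 near 410 nm in a 1 cm cell, which is easy to see.

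Next, could the variant carry iron that GST alone does not? Serine can sometimes replace one cluster ligand, but replacing all four should abolish stable binding. The domain might still pick up stray iron or co-purify with more host protein. We would expect that to give a small background without defined cluster bands. We should check purity and use a protein measurement unaffected by cluster absorbance at 280 nm, but modest normalisation errors will not erase a severalfold difference.

So we predict that wild type will be yellowish to reddish brown, with broad charge-transfer absorption around 400–460 nm and probably a feature near 320–330 nm. The variant should be nearly colourless, lack those bands and contain much less iron, close to the GST control. Wild type may well fall below the two irons per monomer of a full [2Fe–2S] cluster, or four for [4Fe–4S], because loading is often incomplete. The contrast should nevertheless be clear.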